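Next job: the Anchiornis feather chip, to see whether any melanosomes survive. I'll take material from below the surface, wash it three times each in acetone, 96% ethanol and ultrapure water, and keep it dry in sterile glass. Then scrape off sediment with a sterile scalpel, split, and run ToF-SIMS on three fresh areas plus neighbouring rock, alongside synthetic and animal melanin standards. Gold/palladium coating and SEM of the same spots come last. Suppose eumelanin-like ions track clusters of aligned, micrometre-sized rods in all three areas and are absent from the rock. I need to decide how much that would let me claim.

The main alternative to weigh is bacteria, since some are micrometre-sized rods and some make melanin. ToF-SIMS samples only a few nanometres, so a thin coating could suffice, but it would have to cover the rods preferentially. A field 100 micrometres across holds roughly ten thousand packed rods, so modern contamination would mean substantial colonies at three freshly exposed sites, sparing the adjacent rock. Washing and dry storage allow essentially no growth, and earlier colonists should leave protein or cell-wall fragments.

Ancient bacteria are harder to exclude outright. However, they would need to make abundant eumelanin, adopt melanosome-like alignment and persist while the feather's own durable pigment bodies disappeared. Melanosomes explain all of this more simply.

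Resolution is the other limit. Depending on beam mode, ion images resolve from a few tenths of a micrometre to several micrometres. That may blur single rods, but is adequate for clusters tens of micrometres wide, and coating afterwards cannot affect the spectra.

Provided the full fragment pattern matches your standards, you could claim strong evidence that eumelanin-bearing melanosomes survive in this feather, with a bacterial origin unlikely. That would not establish chemically unaltered pigment or the colour of the whole plumage.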